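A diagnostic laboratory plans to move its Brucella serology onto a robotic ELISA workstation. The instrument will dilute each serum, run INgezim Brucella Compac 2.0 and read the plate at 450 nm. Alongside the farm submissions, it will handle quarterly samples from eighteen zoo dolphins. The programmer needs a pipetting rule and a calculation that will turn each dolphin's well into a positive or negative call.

Start with how the colour arises. The kit's labelled antibody binds antigen on the plate, and Brucella antibodies in serum block that binding. Dividing a sample's optical density (OD) by the negative control's gives the fraction of signal remaining, so:

Percent inhibition = 100 × [1 − (sample OD / negative control OD)].

Anything that obstructs the labelled antibody counts towards the 40% cut-off, and concentrated dolphin serum may contain nonspecific material that does so. Whether a robot or a person pipettes, the livestock dilutions flag zoo dolphins considered brucellosis-free: about one in four at 1:5 and one in fifteen at 1:10.

Dilution weakens this unwanted blocking, but it weakens the blocking from infected animals too. The rule must therefore remove the first while preserving the second. At 1:20, the false positives vanish and culture-positive striped dolphins still register. At 1:40, an infected animal can slip through.

Give the dolphins their own program, provisionally set to dispense 5 µL serum and 95 µL diluent for a final 1:20, and leave the threshold at 40%.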